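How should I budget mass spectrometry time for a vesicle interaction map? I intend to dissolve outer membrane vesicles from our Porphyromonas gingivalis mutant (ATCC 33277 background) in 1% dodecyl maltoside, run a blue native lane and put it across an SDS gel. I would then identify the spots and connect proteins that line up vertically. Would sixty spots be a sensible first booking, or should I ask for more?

Your spot count will depend on a step missing from that plan. Loaded straight after solubilisation, these vesicle extracts smear along the native lane. You can still identify proteins in the resulting streaks, but you cannot tell which ones line up, so your map could omit even a very common complex. Extra instrument time will not restore that information.

Give the extract one ultrafilter wash, which makes separation much clearer in your strain background. Add nine volumes of native sample buffer containing 0.5% dodecyl maltoside to the cold extract. Reduce it to the volume you began with in a 100 kDa concentrator, using a chilled centrifuge at roughly 3,000 × g as a starting speed. Repeat the protein assay and make sure the proteins you care about have not passed into the filtrate. Add the dye last, just before loading, at 0.5 µl of 5% Coomassie G-250 per 20 µl.

Run both dimensions with that material, count the spots in aligned groups, and base your booking on that number.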